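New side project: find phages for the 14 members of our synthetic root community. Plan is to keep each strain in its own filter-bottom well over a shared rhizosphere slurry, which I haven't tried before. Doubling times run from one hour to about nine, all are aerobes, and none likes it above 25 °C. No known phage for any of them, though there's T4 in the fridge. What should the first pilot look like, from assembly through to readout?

I'd start with a T4 crossing test and three of your strains, one fast, one middling and one slow, before committing all 14.

Use sterile 0.2 µm hydrophilic, low-binding filter plates. Mix rhizosphere soil about 1:5 with buffer, let the grit settle, and support the plate so the membranes touch liquid without trapped bubbles. Add 150 µL of dilute culture per well, in triplicate, using R2A broth with 1 to 2 mM each of calcium and magnesium. Seal every well with adhesive PCR film, since vented wells can lose liquid and yield less phage even while touching the slurry. Keep the liquid levels similar so wells don't drain, and rock gently in a humid box at 20 to 22 °C. Aerobes can enrich phage under film, but check that yours grow and the wells hold their volume. Medium-only wells will reveal bacterial leaks.

In a separate tray, spike slurry with T4 at about 10^4 PFU/mL beneath sealed wells with and without E. coli B. Host-free wells measure crossing, and titres well above input show amplification. T4 is slower at this temperature, so include a directly inoculated well.

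Sample at one, two and four days, resealing each time. Filter and spot tenfold dilutions on each strain's lawn, looking for discrete plaques, since clearing alone could be an antimicrobial.

Alongside, run ordinary enrichments with filtered slurry. If only those yield phage, suspect crossing, a leaky seal if wells shrank, or aeration if growth was poor. If T4 works but both methods find nothing, try more soils, ideally from your strains' original plant.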